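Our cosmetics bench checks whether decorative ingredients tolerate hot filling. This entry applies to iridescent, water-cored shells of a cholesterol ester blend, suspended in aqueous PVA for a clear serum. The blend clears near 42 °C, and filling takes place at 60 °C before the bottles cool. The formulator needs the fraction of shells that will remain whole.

1. Use 5 wt% PVA, at least 98% hydrolyzed, inside and outside, dissolving it at 90–95 °C. Filling clears this blend, and customary 80–89% grades can let shells burst as cholesteric order returns.
2. Count a sample, heat it, film its cooling, and divide the final count by the first. Counting while hot misses the failure. Always run this check, because the evidence is qualitative and may not transfer to cholesterol esters.
3. Judge color separately, because survivors lose uniform reflection. If that matters, add the shells after the serum has cooled.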